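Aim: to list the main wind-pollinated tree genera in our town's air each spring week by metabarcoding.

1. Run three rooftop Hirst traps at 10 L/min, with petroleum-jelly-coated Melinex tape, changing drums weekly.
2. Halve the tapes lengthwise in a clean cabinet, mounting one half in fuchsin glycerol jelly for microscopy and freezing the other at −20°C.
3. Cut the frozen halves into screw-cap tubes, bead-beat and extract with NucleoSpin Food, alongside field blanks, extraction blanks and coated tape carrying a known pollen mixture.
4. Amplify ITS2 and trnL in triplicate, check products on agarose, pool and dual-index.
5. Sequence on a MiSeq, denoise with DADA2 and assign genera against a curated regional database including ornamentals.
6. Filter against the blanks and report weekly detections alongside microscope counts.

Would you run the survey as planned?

A sequence read here means that amplifiable plant DNA reached the tube, so I want to know how a genus could appear without its pollen being airborne, or be airborne without appearing.

Stray spring pollen and laboratory carryover could both create detections. However, the tapes are split in a clean cabinet, and the field and extraction blanks show what handling alone produces. Dual indexing limits misassignment between samples. Leaf fragments or resuspended debris could also contribute DNA, but the matching microscope half gives an independent check on whether that pollen type was present. Pollen blown from distant trees is no problem, since the aim concerns the town's air.

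Turning to missed genera, I consider whether petroleum jelly and tough pollen walls could defeat extraction. Bead-beating addresses the walls, the kit is designed for fatty, inhibitor-rich material, and the known mixture on coated tape tests that very combination. Fuchsin and mounting medium never touch the DNA half. Cutting lengthwise also preserves the whole week in both halves, so a brief flowering peak should be represented in each.

The markers have different weaknesses. ITS2 can recover some conifers poorly, while trnL depends on variable plastid content and cannot separate every related genus. Using both reduces those gaps, and microscopy would expose a major missing group, such as the cypress family. Including ornamentals in the database guards against forcing planted trees into the nearest native genus. Copy number and amplification bias would distort abundance estimates, but the survey reports detections and leaves counting to the microscope. A heavy birch week could still obscure a rare genus, which matters little for a list of the main ones.

I would run the survey as planned. The remaining risk falls mostly on scarce or closely related genera, and the failures that could seriously distort the weekly list should show up in the blanks, the known mixture or the slides. I am reasonably confident that it will meet its aim.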